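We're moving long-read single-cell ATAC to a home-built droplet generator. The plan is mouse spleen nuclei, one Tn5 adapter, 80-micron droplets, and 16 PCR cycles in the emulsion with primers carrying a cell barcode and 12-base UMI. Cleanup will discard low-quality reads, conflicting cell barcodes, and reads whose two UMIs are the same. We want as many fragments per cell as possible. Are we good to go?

One of those rules assumes that the two ends of a molecule can't share information. Yet a strand that starts and finishes with complementary sequences can pair with itself. Its free end is then probably extended over its own label, leaving a second copy without repeating the middle.

Using one adapter sets up exactly that pairing, right beside your barcode and UMI. Your last filter could cost you about half your usable reads, and you'd be tempted to blame the new device.

Remove that filter first. In these libraries most dual-barcode reads should carry the same UMI at both ends, and 16 cycles can't be counted on to erase that. The figure is near 80% on one platform, but your primer concentration and fragment lengths may shift it.

On your first run, reverse-complement one tag and histogram the edit distances between UMIs. Look for a tall peak at zero with an error shoulder, and a low hump around 7–8. Shuffle UMIs within cells, which should reproduce only the hump, and set your cutoff below it. Keep both groups and the single-barcode reads, and use the duplicate UMIs in the matched group to repair sequencing errors.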